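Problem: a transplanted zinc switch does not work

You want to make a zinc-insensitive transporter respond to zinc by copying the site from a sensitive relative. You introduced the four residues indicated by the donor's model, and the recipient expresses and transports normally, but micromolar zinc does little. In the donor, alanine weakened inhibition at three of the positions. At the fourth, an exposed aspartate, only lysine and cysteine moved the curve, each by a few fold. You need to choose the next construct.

Likely cause: You may have copied the wrong fourth residue. A modelled loop can put a bystander beside zinc, and substitutions there can still affect inhibition. Lysine's charge acts over a distance, while cysteine can offer the metal a new contact. The unchanged alanine curve is the result to take seriously.

Remedy: Settle the donor's site before building more recipients.

1. Mark the aspartate as dispensable for inhibition and doubtful as a contact. Inspect donor models in several conformations, noting the domain and water exposure of every plausible alternative.

2. Add a glutamate substitution to test tolerance for length. Disregard any variant with poor surface expression or activity, which is a particular risk if you try bulky histidine.

3. Measure donor variants from submicromolar to millimolar zinc. Include wild type, plus a mutant missing an essential ligand to show low-affinity background inhibition.

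4. Fit each curve with one component and with two, using v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). In this expression, v/v0 is the fraction of zinc-free activity, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity share. Record K1 and f, since inhibition can become deeper while losing potency. If one component suffices, use the background control to tell whether the site is gone or inhibits completely. Lysine or cysteine shifts in either parameter do not establish coordination.

5. Most importantly, make alanine mutants of the alternatives and look for a zinc-bound structure in which to compare distances. If you simulate, begin without imposed zinc bonds, and do not treat stability as proof.

6. Copy the best-supported set into the recipient and repeat the titration.

Limits: Some sites bind zinc with one ligand missing, and transplants can fail for other reasons. Reports from different labs disagree, so test this diagnosis by assaying the old and revised constructs together.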